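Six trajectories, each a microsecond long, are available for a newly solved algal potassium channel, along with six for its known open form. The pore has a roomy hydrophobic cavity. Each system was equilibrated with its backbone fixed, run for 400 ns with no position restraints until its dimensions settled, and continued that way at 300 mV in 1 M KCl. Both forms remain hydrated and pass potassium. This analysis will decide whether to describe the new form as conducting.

A wet, conducting cavity can be an artifact when backbone restraints keep the inner helices from closing in and displacing water. These proteins were free during both relaxation and production, so that concern does not apply. We will analyze the existing runs in the standard way.

1. We will confirm that each tetramer remains intact and that no lipids occupy the cavity.
2. We will count waters within identical cavity boundaries in both forms and average them for each trajectory.
3. We will count net complete potassium crossings, N, during time t and calculate I = Ne/t, with e the elementary charge. One crossing per microsecond equals about 0.16 pA.
4. We will compare mean hydration and current between forms, treating each trajectory as one observation when estimating uncertainty.

If the new form sustains hydration and current comparable to the open reference, we will describe it as conducting under these conditions. No further relaxation stage is needed. The conclusion will apply to the simulated conformation, force field and timescale.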